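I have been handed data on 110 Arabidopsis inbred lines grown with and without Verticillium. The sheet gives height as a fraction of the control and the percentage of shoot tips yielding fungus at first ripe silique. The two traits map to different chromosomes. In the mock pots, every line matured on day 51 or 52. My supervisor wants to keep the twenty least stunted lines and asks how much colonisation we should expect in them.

I should tell her to expect about the population average, with plenty of scatter among the twenty. Unlinked loci are inherited independently, so selecting on height should do little to colonisation.

I would hesitate if the lines developed at different speeds. Slow Arabidopsis lines can be both more stunted and less colonised, which makes the best-looking ones tend to carry more fungus even when the mapped loci differ. The correlation expected by that route is the product of each trait's correlation with days to maturity in the controls. But our controls all matured on two consecutive days. There are effectively no slow or fast lines here, so that route has nothing to work with and I have no reason to adjust for it.

I will plot colonisation against relative height, calculate the ordinary correlation with a confidence interval, and mark the chosen twenty. Their height gives no assurance that they restrict the fungus. If she wants that too, we should select on the shoot tip scores as well.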